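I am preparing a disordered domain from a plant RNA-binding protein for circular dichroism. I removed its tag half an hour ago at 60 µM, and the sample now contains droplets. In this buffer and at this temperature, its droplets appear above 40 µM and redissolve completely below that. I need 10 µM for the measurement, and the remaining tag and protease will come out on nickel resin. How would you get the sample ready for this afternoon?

The usual approach is to dilute and spin, perhaps with extra salt, and its flaw is that any surviving droplets carry your protein into the pellet. That matters for proteins like yeast Edc3 and Pat1, which condense at submicromolar concentrations and tolerate both salt and glycerol. For those, you would screen arginine within about an hour, before aging increases the dose required.

Your droplets, however, redissolve below 40 µM, and you need only a quarter of that concentration. Ordinary dilution will do the job, and you have no reason to add arginine or more salt.

Dilute the reaction fourfold now, to 15 µM, using the same buffer at the same temperature. Mix gently and let it clear, then pass it over the nickel resin and collect the flow-through. Give that a routine clarifying spin, measure its concentration and adjust it to 10 µM. The intermediate dilution leaves some room for handling losses while keeping you well under the threshold. Record your spectrum this afternoon against a matching buffer blank.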